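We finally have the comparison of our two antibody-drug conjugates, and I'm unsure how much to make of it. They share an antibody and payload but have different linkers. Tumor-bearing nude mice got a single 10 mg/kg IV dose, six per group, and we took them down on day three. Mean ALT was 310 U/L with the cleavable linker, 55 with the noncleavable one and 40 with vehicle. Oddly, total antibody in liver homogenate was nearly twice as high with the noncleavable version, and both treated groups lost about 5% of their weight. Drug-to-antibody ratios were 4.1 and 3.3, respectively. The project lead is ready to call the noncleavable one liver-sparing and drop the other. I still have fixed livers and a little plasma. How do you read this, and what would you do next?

The noncleavable conjugate probably does cause less liver injury at this dose and time, but I wouldn't drop the other yet. The cleavable version delivered about 24% more payload, which could contribute to the ALT gap, though linker-dependent release is my best bet. Day three could also miss later injury, and liver-sparing only matters if efficacy holds.

The liver antibody result isn't contradictory. Total antibody includes material in residual blood and doesn't measure released payload, and noncleavable conjugates generally yield charged catabolites that spread poorly into neighboring cells. Similar weight loss says little about the liver.

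First check the individual ALT values, since one or two mice could drive that mean. Then get blinded H&E scoring of the livers for necrosis, sinusoidal injury and mitotic arrest if the payload targets tubulin. Spend the plasma on bilirubin and GLDH, saving any remainder for conjugated versus total antibody. Free payload may already be undetectable.

Next, compare both at three payload-matched doses, with chemistry around days one, three, seven and fourteen, blood counts and tumor response. About 8 mg/kg of the cleavable matches 10 mg/kg of the noncleavable. Keep whichever has the wider gap between effective and toxic doses.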